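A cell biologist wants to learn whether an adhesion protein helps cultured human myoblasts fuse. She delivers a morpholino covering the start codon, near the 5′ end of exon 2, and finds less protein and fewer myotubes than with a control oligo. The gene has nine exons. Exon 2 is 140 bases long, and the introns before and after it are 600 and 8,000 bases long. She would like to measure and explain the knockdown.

Run RT-PCR between exons 1 and 3 at the concentration that reduced fusion. The reason is that her target also exists in pre-mRNA, where binding within an internal exon can cause skipping. Losing exon 2 removes the start codon, lowering protein just as blocked translation would.

If the normal product is N bases long, skipping gives N − 140. Retention gives N + 600 or N + 8,000, the latter requiring an intronic primer for practical detection. DNA and ordinary precursor also contain introns, so retention signals must withstand DNase, need reverse transcriptase and rise above control cultures. Sequence altered products and check their reading frames.

Faulty transcripts may be degraded, so calculate loss of normal message as 1 − T/C, where T and C are correctly spliced RNA relative to a reference transcript in treated and control cells.

Check paralogue splicing, then confirm reduced fusion with a non-overlapping morpholino. Test that one likewise, even if it spans an exon junction: limited evidence indicates that about 12 consecutive paired bases can cause retention there.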